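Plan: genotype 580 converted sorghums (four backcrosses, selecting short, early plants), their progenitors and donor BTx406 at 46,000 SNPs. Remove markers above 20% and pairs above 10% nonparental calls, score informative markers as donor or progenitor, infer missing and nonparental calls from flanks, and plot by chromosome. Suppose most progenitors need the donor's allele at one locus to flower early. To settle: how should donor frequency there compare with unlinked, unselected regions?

Without selection, the expected donor contribution is one half in the F1 and halves with each backcross, leaving 1/32, or about 3%, after four. Selfing changes homozygosity but not that expectation. At a locus where the donor allele is required for early flowering, selection instead retains it through every cycle.

If the plot were misleading despite passing the filters, the likeliest hidden step would be parental assignment. An unrecorded parent or contaminant can carry the same allele as BTx406, and at a biallelic informative marker this is scored as donor. Filling calls from flanks could then extend the false segment. However, a substantially wrong pedigree should also produce nonparental calls where the recorded parents agree, which the 10% filter targets, while the 20% filter removes persistently unreliable markers. Residual errors should mostly be scattered among lines and positions. They could raise the background or blur a boundary, but creating or erasing a peak of tens of percentage points would require hundreds of lines to be miscalled at the same place. That is unlikely, particularly with many neighbouring markers supporting each segment.

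Donor frequency should therefore be far higher at the flowering locus than in unlinked, unselected regions. It should approach 100% among finished lines whose progenitors needed the allele, and across the panel it should roughly match the proportion of such lines among those informative there. The background should be about 3%, perhaps somewhat higher in practice. Linked donor DNA will form shoulders around the peak, declining towards background with recombination distance.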